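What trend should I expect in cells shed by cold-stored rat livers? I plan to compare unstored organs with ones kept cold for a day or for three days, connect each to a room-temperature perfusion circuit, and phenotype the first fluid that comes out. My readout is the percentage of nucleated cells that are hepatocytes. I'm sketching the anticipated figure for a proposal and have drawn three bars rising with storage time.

Sampling the first outflow is the usual choice, on the assumption that it carries everything loosened during storage, but it ranks moderate and severe injury backwards. Expect a clear rise from fresh to one day, followed by a drop of roughly eightfold at three days. That is how rat livers behave when kept in University of Wisconsin solution at 4 °C and perfused at 21 °C. Other conditions need their own check.

For three rising bars, change the sample. Set aside the first 100 ml, then recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C. Bring pressure to 5 mmHg over 30 minutes, with flow limited to 25 ml/min. In that perfusate, count whole, nucleated ASGR1-positive cells without leukocyte or endothelial markers.

Their share should be near zero when fresh, around a sixth after one day, with wide scatter, and around half after three. Draw those bars as group values, and add a panel of absolute counts, because part of the rise comes from fewer other cells being shed.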